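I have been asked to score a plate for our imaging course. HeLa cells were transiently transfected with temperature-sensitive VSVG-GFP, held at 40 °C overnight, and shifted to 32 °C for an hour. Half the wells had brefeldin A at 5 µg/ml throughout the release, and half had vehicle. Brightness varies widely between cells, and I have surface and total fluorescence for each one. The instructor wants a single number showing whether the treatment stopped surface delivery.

Would one number hide anything? It can when export capacity is only partly reduced, as after SEC23A knockdown, because lightly loaded cells cope and the defect shows mainly in bright ones. These wells received a fully blocking dose of brefeldin A, however, which stops traffic to the surface in dim and bright cells alike. Separate expression classes would not change the answer. I will pool the healthy, cargo-positive cells, calculate background-corrected surface/total fluorescence for each, and report inhibition as 100 × (1 − treated median/vehicle median).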